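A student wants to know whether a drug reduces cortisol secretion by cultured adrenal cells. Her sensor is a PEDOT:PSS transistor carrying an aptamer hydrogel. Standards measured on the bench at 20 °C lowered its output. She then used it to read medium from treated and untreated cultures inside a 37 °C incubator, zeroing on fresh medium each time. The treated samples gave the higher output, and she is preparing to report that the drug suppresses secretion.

**1. Does her conclusion follow?**

It does not yet follow. Neutral cortisol signals by reshaping the aptamer, and temperature can reverse that response. At 37 °C, higher output might mean more cortisol.

**2. Why was zeroing insufficient?**

Zeroing removes an offset, but it cannot reveal whether binding now compacts the DNA, extends it or leaves it unchanged.

**3. How can she decide what the drug does?**

She should run standards in culture medium at several temperatures, including 37 °C. If the sensor responds reproducibly at 37 °C, she should convert both groups using only that signed curve, then compare concentrations.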